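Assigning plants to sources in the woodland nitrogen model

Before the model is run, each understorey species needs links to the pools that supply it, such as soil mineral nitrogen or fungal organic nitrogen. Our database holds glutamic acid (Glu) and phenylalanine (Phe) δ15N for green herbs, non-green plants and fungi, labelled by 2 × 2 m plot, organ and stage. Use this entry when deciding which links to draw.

1. Do not assign plant links from Glu minus Phe or trophic position. A fungus-fed plant roughly inherits its partner's high Glu but lifts Phe by something like 10–20‰. Its difference looks autotrophic, so the model would lose a real pathway.
2. Select young, uncolonised shoots of matching stage, because maturity can shift both values.
3. Subtract the plot's autotroph mean from the plant's value, keeping Glu and Phe in separate columns. This removes the local baseline without cancelling the enrichment.
4. Subtract the fungal partner's values in the same way, to see which compound rose within the plant.
5. Draw a fungal link when both compounds exceed autotroph variation across plots and Phe has the larger rise over the fungus. Together, these support organic uptake.
6. Mark the link as provisional, since the underlying evidence is slight, especially for green species. Check bulk isotopes and nitrogen concentration, and use tracers for confirmation.
7. Obtain flux sizes and carbon links elsewhere, because enrichment establishes neither.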